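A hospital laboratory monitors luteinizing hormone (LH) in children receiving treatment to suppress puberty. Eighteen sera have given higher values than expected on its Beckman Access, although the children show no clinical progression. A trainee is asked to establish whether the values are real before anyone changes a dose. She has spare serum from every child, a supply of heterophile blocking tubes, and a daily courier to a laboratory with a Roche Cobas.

**Question 1. What would most people try first, and why does it fall short?**

Most would block the sera, repeat the Access measurement, and accept the second number. However, the tubes can falsely raise LH on this assay. Most sera shift very little, while a substantial minority leap between twofold and fortyfold with no matching change on Roche. Such a leap could be mistaken for treatment failure. The probable, unconfirmed explanation is that mouse antibodies in the blocker react with goat anti-mouse complexes on the assay particles.

**Question 2. What should she measure and calculate?**

She should read the insert and, on finding anti-mouse components, courier untreated serum for Roche testing before anything else. To assess the tubes, she should test blocked and unblocked aliquots on both systems. She needs several interference-free controls, as one alone may happen to behave well.

Next she should display the blocked/unblocked ratios on a log scale and state the median, the range, and how often values doubled or halved. She should apply a Wilcoxon signed-rank test, although neither that test nor the median reveals the worst errors. She should then derive the coefficient of variation (CV) from replicates and mark changes larger than 2.8 × CV, or about 17% for a CV of 6%. Unblocked pairs supply the usual bias between systems.

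**Question 3. How should she interpret each child's results?**

Every marked sample must be compared with Roche, with that bias in mind. An increase seen only on the Access suggests an artifact and must never be issued as the corrected concentration. A decrease that restores agreement supports real interference. Disagreement before blocking still needs explaining even if blocking raises the value or does nothing, so she should ask Beckman about blockers for interference targeting goat antibodies or alkaline phosphatase. The artifact's frequency is poorly established, and her own pairs are the best guide for her tube product.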